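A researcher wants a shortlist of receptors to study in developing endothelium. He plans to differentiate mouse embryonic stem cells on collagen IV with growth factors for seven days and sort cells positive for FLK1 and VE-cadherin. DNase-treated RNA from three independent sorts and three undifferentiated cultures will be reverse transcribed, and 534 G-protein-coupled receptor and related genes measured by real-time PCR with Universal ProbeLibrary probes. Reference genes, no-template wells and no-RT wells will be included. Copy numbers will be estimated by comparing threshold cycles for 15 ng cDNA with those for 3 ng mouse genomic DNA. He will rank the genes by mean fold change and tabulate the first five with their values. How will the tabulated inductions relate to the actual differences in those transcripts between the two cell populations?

The five genes are selected from 534 using the same measurements that supply their reported values, so favourable noise could inflate them. Whether that matters depends on how the noise compares with the real differences. With three replicates per population, the standard error of a difference might be roughly half a cycle. The luckiest of 534 assays would gain about three standard errors, or roughly threefold. Pluripotent cells and sorted endothelium, however, are different cell types, and their most strongly regulated receptors should differ by tens to thousands of times, roughly five to ten cycles or more. Chance can reorder close neighbours, but is very unlikely to lift an unchanged gene into that company. The controls also cover contamination and unequal input, while each gene's genomic calibration cancels in its ratio.

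The table should therefore report real, large inductions of approximately the right magnitude. Where a transcript is barely detectable in stem cells, the exact ratio will be imprecise, but its strong induction stands. These five make a sound shortlist.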